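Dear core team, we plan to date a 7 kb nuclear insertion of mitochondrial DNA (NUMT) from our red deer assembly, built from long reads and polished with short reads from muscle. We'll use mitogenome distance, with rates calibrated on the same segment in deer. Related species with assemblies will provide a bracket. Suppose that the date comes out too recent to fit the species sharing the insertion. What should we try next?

People usually blame a borrowed clock, but yours is calibrated on the right segment in the right animals, so I wouldn't begin there.

I would begin with the input, a consensus for something rare made in the presence of something similar and very common. Reads from the common source can be recruited to the rare one and may replace its distinguishing bases. No later choice of model restores them.

In your case, muscle mitochondrial reads could make the NUMT resemble present-day mtDNA. That would give just the mismatch you describe, and might tempt you to invoke hybridisation between deer species. Switching to an ancestral-mitogenome method wouldn't help, as it uses the same bases.

In pigs, an old NUMT can sit at the correct locus yet show 98% identity instead of about 90%, and date roughly five times too young. Overwriting is the probable cause. Whether your deer assembly is affected needs checking, and I would do that before accepting any date.

Send us the flanks, and we'll retrieve the orthologue from independent assemblies of red deer and its relatives. We'll align each to the same mitogenome and compare identities, which your presence-based bracket doesn't do. If yours is several points above the others, or no second red deer assembly exists, we'll reconstruct it from raw long reads anchored in the flanks. An overwritten copy should then fall in identity. Recalculate from the corroborated sequence, and report a range alongside the bracket.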